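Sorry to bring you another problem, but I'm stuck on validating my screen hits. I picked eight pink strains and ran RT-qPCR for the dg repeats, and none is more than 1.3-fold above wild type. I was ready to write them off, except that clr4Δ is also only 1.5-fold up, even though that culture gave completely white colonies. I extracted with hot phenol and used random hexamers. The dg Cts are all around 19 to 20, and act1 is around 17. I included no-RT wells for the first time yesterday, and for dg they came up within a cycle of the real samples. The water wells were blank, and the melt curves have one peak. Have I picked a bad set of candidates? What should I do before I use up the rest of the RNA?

Your candidates may be fine, because this looks like genomic DNA in the RNA. A no-RT signal within one cycle means that roughly half or more of your dg signal comes from DNA. The repeats are multicopy and barely transcribed in wild type, so that background flattens real differences, including clr4Δ, which should be up tenfold or more. Blank water wells argue against contaminated reagents, and DNA gives the same melt peak as cDNA.

Test the fix on just wild type and clr4Δ first. Treat 2 to 5 µg of RNA with about 2 units of TURBO DNase, or an equivalent, in 50 µl for 30 minutes at 37°C, then add fresh enzyme for another 30 minutes. Hot phenol preps need this, and a single earlier digestion may not have been enough. Remove the enzyme with a column or inactivation reagent, since heating with magnesium damages RNA. Requantify, then reverse transcribe 0.5 to 1 µg with random hexamers alongside matched no-RT reactions, and run dg and act1.

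You want the no-RT wells at least five cycles later than the real samples, and clr4Δ clearly above wild type. Expect the wild-type dg Ct to rise considerably, which means the treatment worked. If the no-RT signal persists, digest less RNA or re-extract, checking that the phenol is acidic and staying well clear of the interphase. If the DNA is gone but clr4Δ stays flat, check RNA integrity and the RT reaction, then confirm the strain and try dh primers. Don't try to rescue the old numbers by subtracting the background.

Once the controls separate, process the eight candidates and measure the ade6 reporter too, using primers that distinguish it from the endogenous allele if possible. Pink strains may show only modest increases, and some derepress the reporter without changing dg much, so use three independent cultures before dropping any. Meanwhile, keep the remaining RNA in aliquots at −80°C.

Pink colour alone is a weak guide to partial silencing defects, so also spot the eight on minimal medium without adenine for about five days, and prioritise those that clearly outgrow wild type. If they stay flat once the assay works, pick your next candidates by that growth, whatever their colour.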